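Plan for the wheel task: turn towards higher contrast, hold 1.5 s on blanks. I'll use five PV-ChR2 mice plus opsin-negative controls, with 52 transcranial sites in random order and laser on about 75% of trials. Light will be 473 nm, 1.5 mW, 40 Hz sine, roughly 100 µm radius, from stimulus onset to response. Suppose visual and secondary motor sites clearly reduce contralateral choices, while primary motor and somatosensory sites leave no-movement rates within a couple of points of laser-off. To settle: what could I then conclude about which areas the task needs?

Transcranial silencing through ChR2-expressing interneurons was developed in mouse dorsal cortex, notably somatosensory and frontal motor areas. It relies on an optically accessible skull, cortex roughly a millimetre thick and strong local inhibition that spreads beyond the illuminated spot. This preparation has those properties, assuming the usual clear-skull procedure.

One concern is that 1.5 mW might leave primary motor and somatosensory cortex active enough to conceal a requirement. Blue light does fade with depth, and motor cortex is thicker than visual cortex. However, this power is within the usual effective range, typically suppressing much of the firing over a radius of roughly a millimetre. The secondary motor effect also shows that the same light works in neighbouring cortex of comparable thickness. A false negative would need a sharp regional drop in efficacy, which is unlikely, although some deep activity may survive. Recordings would be needed to claim complete silencing.

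A second consideration is spatial scale. The spread of inhibition blurs borders, so effects belong to regions rather than 100 µm spots. Conversely, silencing one site at a time leaves the opposite hemisphere and the rest of a large area available, which matters for a wheel turned with both forepaws. This limits the scope of the negative result without invalidating it.

Provided opsin-negative mice show no comparable shift, the conclusion is that visual and secondary motor cortex are needed for normal contralateral choices during the stimulus-to-response period. Normal activity at any single tested primary motor or somatosensory site is not needed to initiate a wheel response within 1.5 s. That does not establish that those areas are dispensable altogether, which would require broader bilateral silencing, or that movement is unaffected, which should be judged from reaction times and wheel velocity.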